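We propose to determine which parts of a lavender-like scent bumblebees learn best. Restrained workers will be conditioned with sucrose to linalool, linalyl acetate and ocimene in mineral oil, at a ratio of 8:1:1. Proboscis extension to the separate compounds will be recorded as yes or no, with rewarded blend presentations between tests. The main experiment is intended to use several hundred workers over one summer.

Equal yes/no response rates can conceal unequal initial learning. Honeybees trained on a 10:1:1 blend of limonene, myrcene and β-pinene favour the dominant compound when first tested at 1:1000, yet respond alike to all three in later, stronger tests. Our bumblebees could behave similarly, so a pilot will set the protocol.

We will choose one weak dilution at which separate workers can learn and discriminate every compound, without assuming that 1:1000 transfers to mineral oil. Two groups of about 30 will receive identical training and rewards. One will be tested at training strength and the other at the weak dilution, with compound order randomised.

Among consistent blend responders, we will apply McNemar tests against the blend at 0.05/k, where k counts the comparisons. Unequal learning will require differences between the compounds themselves.

If the weak test reveals differences that training strength misses, it will open the summer protocol. If training strength already separates the compounds as clearly, we will use that. If neither separates them, we will start weak as a precaution and claim no ranking from the pilot.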